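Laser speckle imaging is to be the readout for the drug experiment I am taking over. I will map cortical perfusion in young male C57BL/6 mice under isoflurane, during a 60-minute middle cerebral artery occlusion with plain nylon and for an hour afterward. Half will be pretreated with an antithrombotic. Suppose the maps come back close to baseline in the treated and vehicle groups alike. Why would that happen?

I should expect it from this filament. Once plain nylon is pulled out, the cortex gets back roughly 85% of its original flow with no help. That is a feature of the animal's circulation, so using a camera changes nothing. Matching maps would tell me little about the drug, because there was hardly any lost flow to restore.

A collagen-coated filament leaves recovery at about a third of baseline. Collagen activates platelets, so lingering thrombosis is the likely cause, but a thicker, rougher tip might instead aggravate ischemia or vessel damage and limit flow through inflammation and swelling. Speckle maps cannot separate those explanations. Either way, some of the deficit is preventable, as cathepsin G inhibition before occlusion lessens it.

I will give heat-blunted 6-0 filaments repeated dips in 1 mg/ml collagen and air-dry them, targeting about 5 µg each. Aftercare must allow for infarcts around double the usual volume. Then I will verify occlusion, image both groups with coated filaments, and examine the brains directly for thrombi.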